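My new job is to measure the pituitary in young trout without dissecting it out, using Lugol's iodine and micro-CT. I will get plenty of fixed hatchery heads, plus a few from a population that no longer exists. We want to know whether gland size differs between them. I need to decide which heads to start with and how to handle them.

I'd naturally expect any streaks to come from teeth or the skull floor. But lenses take up lots of iodine and can cause artefacts as well, probably through beam hardening. That's anecdotal even for goldfish and bamboo sharks, and I can't assume the effect reaches a trout's pituitary.

With only hatchery fish, I'd simply remove the lenses before staining. It takes a little incision at each corneal rim, a cut through the suspensory ligament and lens muscle, and a gentle lift, with the eye cup left in place.

The rare heads deserve a test before any cutting. I'll stain an intact hatchery head of similar size, scanning at solution changes until the gland is distinct and evenly stained. Then I'll scan it, remove the lenses, and rescan right away on the same settings, so that little else can explain a difference.

If streaks or distorted greys over the gland disappear, I'll remove lenses wherever dissection is permitted. If the gland looks no different, I'll keep the eyes intact.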